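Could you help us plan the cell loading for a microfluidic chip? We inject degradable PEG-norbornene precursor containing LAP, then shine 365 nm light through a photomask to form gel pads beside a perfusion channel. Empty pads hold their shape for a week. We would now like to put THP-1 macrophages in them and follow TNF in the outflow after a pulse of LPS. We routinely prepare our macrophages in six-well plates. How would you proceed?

Load the chip with untreated suspension monocytes and turn them into macrophages inside the pads. Your photomask controls where the gel forms, but the cells there still go through radical polymerization. Macrophages lifted from plates can survive that poorly even when monocytes do well, and they may look perfectly healthy in the syringe. Radicals are the suspected cause, though lifting and ligand choice could also matter.

1. Prepare precursor in PBS with 7 mM norbornene groups on eight-arm PEG, 5 mM crosslinker thiols, 2 mM laminin-derived adhesion peptide, and 2 mM LAP. Include monocytes at 5 million per mL.
2. Begin with two minutes of exposure at 10 mW/cm², measuring intensity through the chip material. Flush out uncured precursor.
3. Supply RPMI with 10% serum and 200 nM PMA for 72 hours. Run a control chip without PMA. If your device is PDMS, remember that it can absorb hydrophobic compounds.
4. Wash through at least twice and change to PMA-free medium. If baseline TNF stays high, try a longer washout or a rest before the pulse.
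5. Stain spare chips for live and dead cells on days 1, 3, and 7, imaging the full pad depth.
6. Digest pooled pads in 300 U/mL collagenase at 37°C for up to 30 minutes, and spin at 150 × g for five minutes. Stain CD11b, then fix, permeabilize, and stain CD68. By flow cytometry, treated cells should resemble your plate macrophages more than the control chip's cells.
7. Report TNF output per viable cell, so that a dying chip isn't read as a weak responder.

Treat this as a starting plan. It rests on one soft bulk-gel formulation, and other groups have had mixed outcomes. Before fabricating a full batch, load a few chips each way and compare survival. I wouldn't count on a different initiator to rescue plate-derived cells, since that remedy is unverified.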